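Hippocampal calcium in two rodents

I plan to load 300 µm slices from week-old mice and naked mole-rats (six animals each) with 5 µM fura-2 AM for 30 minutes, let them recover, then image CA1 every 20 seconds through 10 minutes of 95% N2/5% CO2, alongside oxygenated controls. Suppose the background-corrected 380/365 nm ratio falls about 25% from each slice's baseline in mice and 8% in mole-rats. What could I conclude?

A falling 380/365 ratio means rising calcium, so I need to ask whether anything else could make the mouse response three times larger.

The dye might load differently between species, but its concentration cancels in a background-corrected ratio, and week-old tissue generally loads well. Fura-2 also buffers calcium, although this affects brief transients much more than a ten-minute accumulation. Uncleaved or trapped dye could blunt the response, but roughly two-thirds of the mole-rat signal would have to be unresponsive, which is unlikely after recovery. DMSO, any Pluronic, slicing and ultraviolet exposure can stress cells, but the oxygenated controls should reveal substantial damage or drift.

Nitrogen also raises NADH fluorescence. With good loading and background correction, I would expect a residual of a few percent at most, which matters more for the exact 8% than for the 17-point gap.

Could mole-rats simply start nearer dye saturation? From a resting level of 75 nM, I roughly estimate rises of 120 nM for the mouse signal and 30 nM for the mole-rat signal. Hiding the larger rise would require resting calcium around 700 nM, implausible in healthy cells and obvious in the raw ratios.

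Provided the controls stay stable, I would conclude that CA1 calcium rises less during ten minutes of hypoxia in week-old naked mole-rat slices than in mouse slices of the same age. That fits greater hypoxia tolerance, though it does not establish the mechanism, better survival or an adult difference, and an exact fold difference in calcium would need calibration.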